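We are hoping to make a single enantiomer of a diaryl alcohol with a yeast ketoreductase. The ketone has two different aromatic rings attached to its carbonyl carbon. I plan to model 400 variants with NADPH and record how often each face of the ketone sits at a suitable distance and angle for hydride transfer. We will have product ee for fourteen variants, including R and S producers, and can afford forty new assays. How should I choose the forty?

Let the fourteen known variants decide whether the simulations get a say. You are counting near-attack conformations, and aromatic groups on the reacting atom are a warning. For cis-stilbene oxide in limonene epoxide hydrolase, such counts point the wrong way about half the time, and heavier sampling is no cure. Whether ketoreductases share the problem needs your own check.

First, apply your exact protocol to the known variants with this ketone. Tabulate correct calls for R and S producers separately. A pass means recovering both classes and doing better than assigning everything to the larger class.

After a failure, you could try DFT cluster models on a handful of candidates. Optimise the transition state for each face and predict the product from the lower one. Support comes from a few highly selective epoxide hydrolases, so this also has to pass on your known variants. Don't rank by the gap, or trust its sign when selectivity is weak.

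If counting passes, use it to choose the forty. If not, choose without the counts and let measured ee pick the winner.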